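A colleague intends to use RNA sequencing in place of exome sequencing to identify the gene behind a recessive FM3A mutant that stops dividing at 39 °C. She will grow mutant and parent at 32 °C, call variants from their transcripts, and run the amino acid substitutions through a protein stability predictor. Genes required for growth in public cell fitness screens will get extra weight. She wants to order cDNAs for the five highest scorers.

The main change I recommend is to let completely lost genes compete for those five places. Scoring substitutions assumes that there is a protein for heat to damage. Yet FM3A cells lacking DIAPH3 altogether divide normally at 32 °C and become multinucleated at 39 °C. The sharp rise is absent at 37 °C, so weighting by fitness in ordinary culture could also bury the answer. Why the requirement changes with temperature is unknown.

Switching to RNA leaves this problem intact. I would revise the plan as follows.

1. Keep truncating and missense variants that appear homozygous and are absent from the parent. Premature stops can trigger transcript decay, so also inspect genes whose reads largely disappear in the mutant. Confirm genotypes in genomic DNA, and set aside a truncation if the second copy is intact and expressed.

2. Drop the fitness weighting and shortlist genes involved anywhere in cell division, since mutants of one gene can fail at different stages. This can leave a handful from dozens, though it has not been measured against other rankings.

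3. Compare each wild-type cDNA with empty vector at 32 °C and 39 °C. Move on from genes that are expressed without rescuing.

4. If a truncated gene rescues, blot mutant and parent grown at 32 °C, using an antibody that binds upstream of the truncation. Absent protein suggests a null, while a surviving fragment could be heat-labile.

5. Knock the gene out in the parent at 32 °C, then test both temperatures with and without cDNA. Sensitivity that the cDNA reverses shows that loss is sufficient. Otherwise, examine the fragment or additional mutations.

The sequencing can go ahead as planned. She should place the cDNA order from the revised shortlist, with both classes of variant eligible.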